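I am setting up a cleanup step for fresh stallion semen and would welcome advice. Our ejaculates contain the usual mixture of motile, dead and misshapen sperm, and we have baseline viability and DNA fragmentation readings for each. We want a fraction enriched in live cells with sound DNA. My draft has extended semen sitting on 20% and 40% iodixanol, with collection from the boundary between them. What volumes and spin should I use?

Add a 30% layer before worrying about the spin. Dead and DNA-fragmented stallion sperm float on 40% just as good sperm do, so your draft would collect them together. They part at about 30% iodixanol (1.163 g/ml), where most intact cells rise and damaged ones sink.

1. Combine 60% stock with isotonic buffer, 2:1 for 40% and 1:2 for 20%.
2. Dilute gel-free semen 1:1 in warm extender, then mix that 1:1 with stock to reach 30%.
3. Fill a 15 ml tube with 2 ml each of 40%, semen mixture and 20%, from the bottom up.
4. Spin for 20 minutes at 1,000 × g at room temperature.
5. Discard the surface band of mostly malformed cells and collect the 20%/30% interface. Leave the band on the cushion behind.

Expect to keep roughly half the sperm, and fewer from badly fragmented samples. The supporting evidence is limited, so first compare fragmentation, viability, motility and morphology in each band against the starting semen. Damage should gather in the lowest band.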